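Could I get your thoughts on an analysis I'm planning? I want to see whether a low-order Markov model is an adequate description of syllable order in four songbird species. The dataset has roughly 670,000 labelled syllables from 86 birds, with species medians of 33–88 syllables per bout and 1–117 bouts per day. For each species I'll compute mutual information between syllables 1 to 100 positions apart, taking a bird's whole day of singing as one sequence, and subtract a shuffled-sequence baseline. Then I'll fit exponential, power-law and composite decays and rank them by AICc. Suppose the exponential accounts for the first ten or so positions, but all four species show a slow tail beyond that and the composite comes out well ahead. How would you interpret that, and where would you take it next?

Consider what the bird experiences between bouts. It stops, feeds or listens, and may resume in a different state, yet your sequence treats that silence as one step. Could those joins manufacture the tail? If each bout were a fresh run of the same quickly mixing Markov chain, restarting would mostly erase dependence. Stereotyped openings and very regular bout lengths could add ripples, but a smooth tail in four species is unlikely to arise that way. With bouts of 33–88 syllables, roughly half to four-fifths of pairs 15 positions apart also remain within a bout, so the tail begins largely in continuous song.

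Pooling birds or days with different repertoires could add a plateau, but shuffling within each bird's day accounts for that, so make sure your baseline does.

I would read the result as evidence that a simple low-order Markov model captures local order but misses longer-range structure. It would not establish hierarchy or a true power law, since slowly changing motivation or several exponential timescales could look similar. Next, run simulations from fitted low-order chains, with realistic bout lengths, through the same analysis. Then compare within-bout pairs alone, shuffled bout order and shuffling within bouts to locate the extra memory.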